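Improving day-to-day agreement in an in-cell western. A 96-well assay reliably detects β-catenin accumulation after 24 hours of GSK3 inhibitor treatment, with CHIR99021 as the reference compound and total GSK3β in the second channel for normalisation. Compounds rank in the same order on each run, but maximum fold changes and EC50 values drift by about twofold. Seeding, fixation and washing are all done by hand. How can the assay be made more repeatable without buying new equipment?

Replace the GSK3β normaliser first. CHIR99021 can lower total GSK3β over 24 hours, and a denominator that shrinks with dose inflates fold change and can shift EC50. Your other inhibitors may not do the same. Replot existing runs with each channel separate, and see whether GSK3β falls with dose, whether that fall varies between runs, and whether β-catenin alone agrees better. Use a DNA or whole-cell stain compatible with your scanner instead.

Seeding density is the next suspect, because confluence changes basal β-catenin. Standardise passage range and cell count, remix the suspension frequently, rest plates for 20 minutes before incubation and fill the edge wells with buffer.

Use single-use compound aliquots, constant DMSO, one serum lot, a timed 20-minute fixation in 4% formaldehyde and identical washes. Put a full CHIR99021 curve and no-primary background wells on every plate, then report percent of the reference maximum and relative potency, which cancels much of the remaining drift.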